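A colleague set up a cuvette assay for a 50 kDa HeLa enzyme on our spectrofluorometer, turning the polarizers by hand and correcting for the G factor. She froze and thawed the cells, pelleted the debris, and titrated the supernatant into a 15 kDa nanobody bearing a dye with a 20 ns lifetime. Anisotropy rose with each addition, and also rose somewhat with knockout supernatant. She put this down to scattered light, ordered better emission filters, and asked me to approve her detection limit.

These readings arise from how far the probe rotates before it emits, so anything that slows it looks like target. The relation is r = r0/(1 + τ/θ), with r0 about 0.4, lifetime τ, and rotational correlation time θ of roughly 0.6 ns per kDa. In theory, her probe gives 0.12 free and 0.26 bound. Lengthening the free probe's θ by half gives 0.16, consuming a quarter of the window.

Each addition also delivered DNA and RNA, which stay dissolved through a hard spin and can thicken the solution or bind a cationic dye. Filters cannot fix either effect. I would approve a limit only after the following work.

1. Freeze-thaw three times at 50 million cells per mL in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Magnesium is essential for the next step.
2. Digest DNA and RNA with Benzonase for 90 minutes at 37 °C, then centrifuge for 20 minutes at 20,000 × g and 4 °C.
3. Read an irrelevant nanobody with the same dye in buffer, digested lysate and mock-incubated lysate. Extend digestion until the background levels off.
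4. Confirm by immunoblot that the target remains whole and soluble, and lower the digestion temperature if necessary.
5. If an offset persists, check optical background in a cuvette without probe, then test nonspecific binding.
6. Replace the running titration with separate mixtures, topped up to equal total lysate with digested knockout material. Read after 10 minutes with probe and subtract the matching control.
7. Spike recombinant target into that knockout material, staying below saturation. Report 3.3σ/slope, where σ is the standard deviation of digested blanks.

Viscosity is a likely explanation but has not been proven, so she should describe whatever drop she measures as nuclease-sensitive background.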